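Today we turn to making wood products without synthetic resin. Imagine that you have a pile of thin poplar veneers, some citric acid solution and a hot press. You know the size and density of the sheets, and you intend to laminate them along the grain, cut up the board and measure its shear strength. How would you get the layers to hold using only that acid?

Most of you would wet both sides of every joint, as a carpenter often does. Do that here and your board may well come apart. What you want is a treated face touching plain wood, all the way up the stack.

So spray a 50% solution at 134 grams per square metre on the top of every sheet except the last. Dry for six hours at 60 degrees Celsius, and stack without turning anything over. Then press at 180 degrees: five minutes at 1.5 megapascals, ten at 3, two and a half at 1.5, and two and a half at 0.5.

Why does the carpenter's habit let you down? The acid reacts with the wood's own polymers, which do the sticking, so the surfaces must meet intimately. Perhaps two coats get in the way, but we don't know, and the evidence is only qualitative. Two coats also mean twice the acid. You can untangle that by making replicate boards with the dose on one side, split between sides, and doubled, then shearing them all.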